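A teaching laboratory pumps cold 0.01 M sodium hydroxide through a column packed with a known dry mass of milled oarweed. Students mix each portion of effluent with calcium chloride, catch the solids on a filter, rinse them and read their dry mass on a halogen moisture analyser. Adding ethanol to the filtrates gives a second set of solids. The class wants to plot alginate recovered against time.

1. Can the analyser readings supply that curve?

No. Weak alkali can produce largely non-alginate calcium deposits, with fucose outweighing mannuronic acid. Readings might exaggerate recovery severalfold or even tenfold, although supporting data are limited.

2. Can the ethanol solids be ignored?

No. Some alginate may remain dissolved until ethanol is added.

3. What should students plot?

They should hydrolyse both sets and identify each solid by sugar chromatography. After correcting for losses using a known alginate, they should plot dry mass × 0.907 × the combined mannuronic and guluronic mass fractions.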